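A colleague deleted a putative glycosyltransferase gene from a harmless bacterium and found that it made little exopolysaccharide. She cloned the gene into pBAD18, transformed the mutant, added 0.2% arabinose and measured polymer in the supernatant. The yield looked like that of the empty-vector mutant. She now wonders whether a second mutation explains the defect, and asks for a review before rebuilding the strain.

Rebuilding is premature. Leakage from pBAD18 can supply enough enzyme, while full induction can push production down to mutant levels. She should grow mutant and wild type, each with empty vector or the gene, in glucose-free medium with and without arabinose, then compare polymer per cell density at matched growth phase. The uninduced cultures come first: reproducible rescue there is complementation, even if induction abolishes it. If the induced gene lowers wild-type yield or slows growth relative to empty vector, her failed rescue is uninformative.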